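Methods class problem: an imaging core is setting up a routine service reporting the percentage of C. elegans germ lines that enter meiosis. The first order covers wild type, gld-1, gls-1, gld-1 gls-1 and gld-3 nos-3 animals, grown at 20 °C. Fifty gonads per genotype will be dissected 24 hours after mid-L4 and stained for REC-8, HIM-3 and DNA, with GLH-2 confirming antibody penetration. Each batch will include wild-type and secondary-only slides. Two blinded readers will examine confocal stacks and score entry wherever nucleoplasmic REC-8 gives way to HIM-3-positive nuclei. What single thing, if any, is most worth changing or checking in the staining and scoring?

I need a negative score to mean that a germ line failed to enter meiosis, and to mean that equally in all five genotypes. Tumorous gonads can be thicker and harder to stain, but GLH-2 checks penetration and the stacks let me look through the tissue. Secondary-only slides cover background, and wild type covers a failed batch. Readers may recognise a tumour despite blinding, though two of them applying an explicit rule limits the harm.

Could I miss entry in gld-1 animals because their germ cells leave meiotic prophase and return to mitosis? The rule accepts a transition wherever it occurs, so a proximal tumour does not erase the distal evidence. Fifty gonads give a standard error of at most about seven percentage points, which is adequate for large differences.

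I am less comfortable assuming that HIM-3 reports entry equally well in every strain. These mutations disrupt regulators of germline mRNA translation and stability, so they could alter the amount of a meiotic protein separately from the decision to enter meiosis. I half remember him-3 mRNA being a target of this network, although I cannot say that the protein falls below detection in these particular mutants. If it does, nuclei could lose nucleoplasmic REC-8 and begin prophase without ever meeting my scoring rule. GLH-2 would look fine, the wild-type slide would look fine, and both readers would agree on the wrong answer. DNA morphology helps, but crescent-shaped nuclei can be scarce or ambiguous in disorganised mutant gonads.

That leaves a plausible, unproven risk of undercounting entry in the very double mutants the client cares about. Before making this routine, I would check a subset of each genotype once with an independent early meiotic marker, such as phosphorylated SUN-1 in nuclei that are not dividing, concentrating on gonads scored as having no entry. If the markers agree, I would keep the scoring as written.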